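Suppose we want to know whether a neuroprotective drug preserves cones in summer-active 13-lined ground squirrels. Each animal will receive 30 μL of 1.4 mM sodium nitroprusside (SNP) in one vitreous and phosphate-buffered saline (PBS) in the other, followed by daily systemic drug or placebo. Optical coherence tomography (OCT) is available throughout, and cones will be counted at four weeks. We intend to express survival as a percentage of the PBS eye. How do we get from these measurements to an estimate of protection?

Begin with what produces each count. If both eyes start at cone density B, and the SNP and PBS eyes lose fractions a and b, their final densities are B(1 − a) and B(1 − b). The proposed survival score is therefore (1 − a)/(1 − b).

That equals true survival only when b is zero. At this dose, however, about half of PBS-injected fellow eyes are damaged, sometimes as badly as the treated eye. PBS alone does not do this. SNP's effect probably reaches the second eye, by a route still unidentified.

When b equals a, the score reads 100% however many cones have died, so a placebo animal can look fully protected. A drug that preserves both eyes proportionally leaves the score unchanged. We need references that SNP cannot alter, which leads to these steps.

1. Record baseline OCT in both eyes at several locations you can find again, since the lesions are patchy.
2. Randomize animals to SNP plus drug, SNP plus placebo, or intravitreal vehicle plus placebo with no SNP.
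3. Pilot the dose with half the fellow eyes uninjected and half given 30 μL of PBS from a dedicated syringe. Scan both eyes at baseline and on days 1 and 14, confirming that treated eyes degenerate in both groups. Damage in uninjected eyes rules them out as controls. Damage only after PBS casts suspicion on the second injection. Finding none gives only provisional reassurance.
4. From day 14, when early distortion has subsided, measure lesion extent and thinning, calculated as 1 − (current outer retinal thickness/baseline thickness). Report fellow eyes as a second outcome.
5. Count cones at matching locations. With mean densities D for drug-treated SNP eyes, P for placebo-treated SNP eyes and V for vehicle-only animals, the fraction of loss prevented is (D − P)/(V − P), provided P is clearly below V.

Judge the drug on that fraction and on thinning from baseline, and drop the percentage of the PBS eye.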